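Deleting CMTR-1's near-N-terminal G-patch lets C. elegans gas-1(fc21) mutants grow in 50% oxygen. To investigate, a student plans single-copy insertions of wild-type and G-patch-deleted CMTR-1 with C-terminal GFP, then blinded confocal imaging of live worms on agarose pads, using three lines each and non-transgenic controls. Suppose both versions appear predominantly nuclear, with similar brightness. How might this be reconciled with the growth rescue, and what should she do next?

The findings are compatible, because the deletion can change what CMTR-1 does without moving most of it. She should next confirm that the tagged proteins reproduce the growth phenotypes, then test what the deletion changes functionally.

G-patches typically bind DEAH-box RNA helicases, so losing this one could alter CMTR-1's partners, its cap methylation activity or the transcripts it acts on. Similar nuclear brightness argues against gross destabilisation or failed import, although it leaves room for a small, active cytoplasmic pool. GFP is unlikely to be hiding a wholesale shift, since it sits at the opposite end from the deletion and is shared by both constructs.

She should cross each insertion into gas-1(fc21), ideally without endogenous CMTR-1, and expect only the deleted version to permit growth in 50% oxygen. She can then inactivate its methyltransferase site to ask whether rescue needs catalysis, and compare binding partners by GFP pull-down. Inspecting her images for faint cytoplasmic foci would be an inexpensive first look for a minor pool.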